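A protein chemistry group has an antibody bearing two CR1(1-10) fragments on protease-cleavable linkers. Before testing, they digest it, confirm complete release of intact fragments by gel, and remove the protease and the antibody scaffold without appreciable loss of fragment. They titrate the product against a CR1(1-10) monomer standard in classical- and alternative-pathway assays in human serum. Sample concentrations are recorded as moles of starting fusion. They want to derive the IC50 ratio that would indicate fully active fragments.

An inhibition curve arises as CR1 units bind C3b or C4b and reduce convertase activity. At a fixed serum dilution, the signal falls halfway when the concentration of active, independent units reaches some value K. Each pathway has its own K.

The standard supplies one unit per molecule, so IC50(monomer) = K.

A sample recorded at concentration c supplies 2c units. If a fraction f is active and each unit acts independently, half inhibition occurs when 2fc = K. Thus IC50(sample) = K/(2f), and

R = IC50(monomer) / IC50(sample) = 2f.

K cancels, so fully active material gives R = 2 in either pathway.

The assumption to examine is independence. It fails when two units remain attached to one antibody. One bound unit can then probably hold the other near a neighboring C3b, and alternative-pathway R can reach roughly 6 to 12 while classical R stays near 2. Here, digestion has completely separated the units before they meet serum. Nothing holds one near another, so ordinary counting applies.

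The group should proceed as follows.

1. Run sample and standard on the same plate for each pathway, with identical serum dilution, so that they share the same K.
2. Extend the dilutions to both plateaus and fit each IC50.
3. Calculate R with the sample expressed as moles of starting fusion. If it is instead expressed as moles of released fragment, the expected ratio is 1.
4. Estimate activity relative to the standard as f = R/2, and repeat in independent runs to establish the uncertainty.
5. Investigate low values for fragment loss, overestimated concentration or inactivation. Investigate high values for a degraded standard, concentration error or aggregation.

A ratio near 2 in both assays supports the conclusion that the released fragments are fully active.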